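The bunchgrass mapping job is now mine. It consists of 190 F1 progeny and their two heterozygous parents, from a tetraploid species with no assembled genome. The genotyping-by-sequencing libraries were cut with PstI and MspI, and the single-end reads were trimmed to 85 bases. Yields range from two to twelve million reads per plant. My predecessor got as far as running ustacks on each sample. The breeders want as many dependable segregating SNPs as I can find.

My main decision is how to match loci between plants. I could simply launch cstacks, but it can finish normally while omitting most of the shared tags, and my best-covered samples could suffer most. I'll let ustacks do the merging.

First I need every consensus, renamed with its plant and locus number. These go into a single mock FASTQ with the same high quality at every base. I'll cluster it using `-m 1`, since demanding several copies makes no sense when each record already summarises a locus. With heterozygous parents, `-M 2 -N 4` is a sensible start.

Then I'll tally distinct plants per cluster, counting each only once, and keep tags seen in at least 96 of the 192.

I mustn't align yet. Two alleles may have survived as separate tags, which would make a segregating site look like two invariant loci. That could cost me something like half my SNPs at this permissive threshold. I'll run an all-against-all blastn and leave just one member of every group sharing 98% identity or more.

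After that, I can map the trimmed reads with Bowtie 2 and call variants in GATK. I want about eight reads behind each genotype to recognise heterozygotes. My reads are single-end, so there are no junction artifacts to remove.

The tetraploidy means I could merge homoeologs. I'll try adjacent mismatch and identity settings and go stricter if I see too many heterozygotes or contradictory genotypes along a tag. Conversely, losing SNPs when I lower the presence cutoff would suggest that allelic copies remain.

Only a handful of plant datasets, processed with older releases, back this route. I'll check that it captures practically everything shared in an equivalent cstacks run, and that shared tags increase to a plateau across progressively larger read subsamples.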